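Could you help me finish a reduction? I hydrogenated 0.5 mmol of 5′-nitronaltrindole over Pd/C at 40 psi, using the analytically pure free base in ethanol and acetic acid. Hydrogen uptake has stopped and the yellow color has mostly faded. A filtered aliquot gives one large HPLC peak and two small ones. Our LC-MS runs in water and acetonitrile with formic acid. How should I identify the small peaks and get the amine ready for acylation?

You can treat this as an ordinary nitro reduction. Hydrogenating a phenolic morphinan in HCl buffer can give a chlorinated amine, but that requires a chlorine source. You used the pure free base in ethanol and acetic acid, so incomplete reduction and over-reduction are the right explanations to start with.

1. Run the filtered aliquot in positive-ion mode. Confirm that the large peak has the amine's [M+H]⁺ of 430.21.

2. Extract the traces for the nitro precursor at 460.19, the hydroxylamine at 446.21 and over-reduced material at 432.23. Match their retention times to the small peaks. The amine has a weak natural isotope signal near 432, so look for a peak with its own retention time. If neither small peak matches, assign them from their full spectra.

3. If nitro compound or hydroxylamine remains, continue the hydrogenation and sample again at short intervals. Should the reaction have stalled, purge with nitrogen before adding fresh wet catalyst. Stop as soon as both species have gone.

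4. If you find material 2 Da above the amine, it is probably over-reduced, perhaps through opening of the ether bridge. More hydrogen will not repair it. Remove it by chromatography, and use a shorter run or lower pressure next time.

5. Once conversion is complete, purge with nitrogen and filter through Celite. Wash with ethanol and methanol, keeping the cake wet because it can ignite in air.

6. Concentrate the filtrate, neutralize the remaining acid with aqueous bicarbonate, and extract the amine. Remove acetic acid thoroughly, since a coupling reagent could activate it and acetylate your product.

7. Purify as needed, and confirm identity and purity by proton NMR and LC-MS.

You can then proceed with the acylation and keep the same catalyst and solvent system for future batches.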